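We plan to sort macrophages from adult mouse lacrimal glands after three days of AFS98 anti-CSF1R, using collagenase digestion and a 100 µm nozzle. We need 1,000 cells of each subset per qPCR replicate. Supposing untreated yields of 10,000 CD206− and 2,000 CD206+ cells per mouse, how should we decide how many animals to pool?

Your pool has to supply two populations after a treatment that may not hit them alike. Mature cells can differ in how urgently they need a survival signal, so the rarer one beforehand isn't necessarily the rarer one afterwards. Guess wrongly about your CD206+ cells and you will either run short or waste mice.

In the submandibular gland, brief blockade markedly depletes CD11c+CD206− macrophages, while CD206+ results are mixed between labs, from relative sparing to heavy loss. For lacrimal tissue, that is only grounds for suspicion.

Start by budgeting for heavy loss of both. A retention of 0.05 leaves 500 and 100 cells per mouse, which means fifteen mice per replicate with a safety factor of 1.5. Then obtain absolute counts of each subset from a few treated and isotype mice, checking sections for IBA1 and CD206. Divide 1,500 by each treated yield per mouse, round up, and pool the larger number.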